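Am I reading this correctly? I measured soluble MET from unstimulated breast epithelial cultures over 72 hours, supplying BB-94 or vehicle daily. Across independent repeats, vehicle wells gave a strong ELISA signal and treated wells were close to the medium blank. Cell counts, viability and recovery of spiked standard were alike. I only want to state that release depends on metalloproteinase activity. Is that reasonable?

The usual first move is to compare drug with vehicle, and here that is enough. Trouble arises when days of basal shedding persist under BB-94 and someone excludes ADAM17 on that basis. Such a result calls for stable knockdown. Your signal fell almost to blank, so there is no negative result to distrust.

Subtract the blank, normalize to cell count, and report 1 − (treated ÷ vehicle) with its confidence interval. Your proposed statement is reasonable. Just leave the enzyme unnamed, since BB-94 inhibits many metalloproteinases.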